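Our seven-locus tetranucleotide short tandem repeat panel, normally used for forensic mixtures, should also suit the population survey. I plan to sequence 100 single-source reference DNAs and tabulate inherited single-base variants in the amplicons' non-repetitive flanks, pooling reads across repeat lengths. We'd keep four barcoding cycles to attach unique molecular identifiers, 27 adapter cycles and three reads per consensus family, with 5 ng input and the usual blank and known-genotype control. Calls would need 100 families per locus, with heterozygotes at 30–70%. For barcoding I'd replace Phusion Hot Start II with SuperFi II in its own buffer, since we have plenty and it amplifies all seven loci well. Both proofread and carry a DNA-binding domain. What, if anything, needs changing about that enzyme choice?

The barcoding enzyme is the one to think about, because its mistakes can be inherited by a whole family and survive consensus. Proofreading and a binding domain don't guarantee matching error profiles, so suppose SuperFi II were noticeably worse here. Would you miscall anything?

Five nanograms is about 1,500 copies of each locus, and an error in four cycles affects only the few families descended from one strand. Even an implausible 1% error at one position would give about one family in 100, where you need 30. Three-read families may let an occasional later error through, but that faces the same gap. It could matter for a minor contributor in a mixture, but these are single-source samples.

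Stutter might change too. But slippage adds or removes repeats, and you're pooling across lengths, so the flanking base still gets counted.

What about the buffer changing annealing, and with it the tagging efficiency? Good amplification doesn't strictly prove good molecular recovery, but you need only 100 families from those 1,500 copies, and a shortfall would show up as a missing call. At that minimum, a balanced heterozygote has a sampling deviation of about five percentage points, somewhat more because one template can found several families. Your window accommodates that.

Could one allele be favoured, though? It would need more than a twofold advantage to push the expected fraction outside 30–70%. Length bias is unlikely to manage that in four cycles on short amplicons, and counting families largely removes later bias. A variant under a primer could, but that risk comes with the primers under either proofreading enzyme. Your known-genotype control and blank already cover gross imbalance, recurrent false calls and contamination.

So I don't see anything that needs changing. Go ahead with SuperFi II in its own buffer.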